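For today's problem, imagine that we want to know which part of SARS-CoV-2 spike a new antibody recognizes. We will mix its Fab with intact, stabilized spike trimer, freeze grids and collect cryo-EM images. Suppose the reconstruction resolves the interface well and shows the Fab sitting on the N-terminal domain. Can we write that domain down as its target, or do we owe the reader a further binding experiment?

We can write it down. Think about when a domain assignment needs extra care. It does when we cut the antigen up and reason from which pieces bind. In ELISA, an antibody can miss S1 yet bind both the trimer and the N-terminal domain that S1 contains. We have only one pair of commercial fragments to go on there, but it warns us against excluding a domain because its subunit is blank. A positive fragment, in turn, needs confirming on the whole antigen.

Now look at what is on our grid. The Fab is bound to intact trimer. We have excluded nothing on the basis of a fragment, and we are observing the contact in the assembled protein, so a fragment panel would fill no gap in our argument.

We therefore do the normal structural work. We check local resolution at the interface, fit the Fab and spike models, and list the contacts supported by density, including any glycans. Then we report the N-terminal domain as the antibody's target.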